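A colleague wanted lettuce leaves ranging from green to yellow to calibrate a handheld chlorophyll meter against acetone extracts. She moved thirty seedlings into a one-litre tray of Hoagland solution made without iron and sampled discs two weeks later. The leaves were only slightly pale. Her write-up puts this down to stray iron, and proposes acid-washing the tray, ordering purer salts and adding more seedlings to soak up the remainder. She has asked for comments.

Thin the planting before changing anything else. Thirty seedlings in a litre have about 33 ml apiece, which limits their manganese and zinc along with any stray iron. In Arabidopsis, those two metals appear to aggravate yellowing when iron starvation switches on transporters that admit them. Crowded plants accumulate less and remain greener, so extra seedlings could make her problem worse.

Whether lettuce behaves this way needs checking. She should grow replicate containers at her present density, at 100 ml per plant and at 400 ml per plant, each with an iron-supplied partner. Manganese and zinc should stay at normal strength, sulphate should be sufficient, and all containers should be refreshed on the same days. She can then choose a density from the extracted chlorophyll per unit area of newly formed leaves.

The diagnosis of contamination is also premature, because a greener leaf need not hold more iron. She should measure all three metals in the leaves. If crowded plants have less manganese and zinc but no extra iron, purer salts are unlikely to help.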